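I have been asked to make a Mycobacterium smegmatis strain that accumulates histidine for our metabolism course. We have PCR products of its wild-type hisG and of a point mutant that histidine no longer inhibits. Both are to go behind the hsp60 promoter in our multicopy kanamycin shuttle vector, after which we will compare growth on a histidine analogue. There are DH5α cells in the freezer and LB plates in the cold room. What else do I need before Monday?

I need electrocompetent M. smegmatis, because the mutant ligation should go straight into it. DH5α also reads hsp60, so it would be making an unregulated enzyme from many plasmid copies. Feedback-resistant trpE can prove unclonable that way even when its wild type clones, probably through toxicity. I cannot rely on LB for protection, since supplying the end product does not restrain an enzyme that ignores it.

I will clone directionally, desalt into water, electroporate most of the mutant ligation, and spread the entire recovery on 25 µg/mL kanamycin. After three to five days, I will screen by PCR across a vector-insert junction, then digest and sequence amplicons covering the promoter and gene. Moving the plasmid back to E. coli for a miniprep would bring the risk back. Wild-type hisG can take the ordinary route.

The trpE evidence is slim, and extending it to hisG is my own inference. As a check, I will give DH5α a little of each ligation. Getting only the wild type back would suggest selection against the mutant.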